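A quick look at plant cells carrying an inducible gene for making the hormone auxin can suggest that the gene does nothing for growth, since induced cultures fare no better than uninduced ones. But the gene leaks, and the uninduced cells may already enjoy the benefit. Comparison with wild type reveals it.

Mouse geneticists face something similar with Ai65F, a reporter meant to glow only where the enzyme Flp removes a genetic stop signal. For unknown reasons, some blood vessels glow without any Flp, inviting false entries on expression maps. In both fields, a state designed to be silent is trusted to be so.

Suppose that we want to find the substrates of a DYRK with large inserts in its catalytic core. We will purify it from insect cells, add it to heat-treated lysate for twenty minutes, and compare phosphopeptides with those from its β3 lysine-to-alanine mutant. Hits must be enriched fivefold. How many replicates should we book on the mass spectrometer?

The number depends on the contrast, which here rests on another untested off state. If a baseline contains part of the effect, real differences shrink. Like the uninduced plant cells or the stopped reporter, the mutant may still be producing signal, and true substrates would then be discarded.

In a divergent DYRK, this lysine substitution can leave about half the activity. The evidence is limited to one enzyme, but such a control would cap the expected contrast near twofold, and no amount of replication would make that fivefold. Nor does dominant negativity certify it: the half-active mutant can strongly suppress a cellular response that some much weaker mutants leave untouched.

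Before booking, build activation-loop mutants, including tyrosine to phenylalanine, and a catalytic-aspartate mutant. Assay them with the lysine mutant, wild type and a mock purification, using equal enzyme amounts in the linear range. Choose a well-behaved one near background, and set replicate numbers from a pilot with that control.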